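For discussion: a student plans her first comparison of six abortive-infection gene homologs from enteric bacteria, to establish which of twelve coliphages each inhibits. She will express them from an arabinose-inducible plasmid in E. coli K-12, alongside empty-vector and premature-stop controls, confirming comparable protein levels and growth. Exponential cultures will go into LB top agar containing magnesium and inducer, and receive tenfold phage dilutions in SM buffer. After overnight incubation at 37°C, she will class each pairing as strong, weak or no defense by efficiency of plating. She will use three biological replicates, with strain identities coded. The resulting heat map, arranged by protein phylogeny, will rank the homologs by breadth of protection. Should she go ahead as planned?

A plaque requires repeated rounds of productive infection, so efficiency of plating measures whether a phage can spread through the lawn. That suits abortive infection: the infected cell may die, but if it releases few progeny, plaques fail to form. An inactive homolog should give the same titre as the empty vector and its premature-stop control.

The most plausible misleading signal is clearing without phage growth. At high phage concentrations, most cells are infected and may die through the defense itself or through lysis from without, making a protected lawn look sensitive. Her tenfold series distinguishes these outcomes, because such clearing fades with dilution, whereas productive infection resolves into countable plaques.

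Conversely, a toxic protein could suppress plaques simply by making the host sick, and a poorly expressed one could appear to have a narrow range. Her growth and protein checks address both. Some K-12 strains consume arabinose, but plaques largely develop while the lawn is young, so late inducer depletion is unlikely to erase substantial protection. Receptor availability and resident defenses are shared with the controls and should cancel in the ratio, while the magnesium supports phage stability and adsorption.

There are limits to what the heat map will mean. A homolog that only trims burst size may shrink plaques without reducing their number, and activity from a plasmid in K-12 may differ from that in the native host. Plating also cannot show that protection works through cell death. Native activity and mechanism lie outside her question, but reduced burst size goes to the heart of it. Could a phage be substantially inhibited and still land in her no-defense class? It could, because a severalfold loss of progeny may leave enough to make a visible plaque, while compounding to around a hundredfold over a few cycles. All three replicates would agree on the same misleading count. A homolog that partly inhibits many phages could then rank below one that completely blocks two. I cannot say how many pairings will behave this way, but a breadth ranking depends on trustworthy negatives. Plaque size is too indirect to supply them, so she needs to count progeny.

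Before ranking, she should retest every weak or negative pairing in liquid. She should infect equally induced defense and control cultures at about one phage per thousand cells, harvest at around three hours while phage in the control is still increasing, and titre the supernatants on a permissive strain. A reproducibly lower yield counts as inhibition in liquid and belongs beside the plating result in the heat map.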